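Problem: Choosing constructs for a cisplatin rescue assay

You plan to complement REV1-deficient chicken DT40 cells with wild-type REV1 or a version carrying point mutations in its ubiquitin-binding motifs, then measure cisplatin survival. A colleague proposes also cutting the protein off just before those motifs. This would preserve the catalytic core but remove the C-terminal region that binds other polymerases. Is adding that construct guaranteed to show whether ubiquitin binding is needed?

No. A second design is worthwhile, but this truncation could fail simply because it cannot recruit other polymerases.

Without a second design, you risk blaming lost binding for everything the point mutations do. In Polη-deficient human fibroblasts, ectopic Polη with a point mutation in its ubiquitin-binding zinc finger can reach chromatin poorly and rescue UV survival much worse than a nuclear-targeted truncation lacking the finger. The mutant alone then hides substantial rescue. Whether this reflects a side effect of the mutation or a bypass by the truncation is unresolved. Chicken REV1 may behave differently, so check it directly.

1. Make an internal deletion of the ubiquitin-binding motifs that keeps the C-terminal region. If you also use the proposed truncation, add a control lacking only the polymerase-binding region.
2. Use the same promoter, tag and localization signals throughout. Confirm comparable abundance and nuclear entry.
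3. Run vector, wild type, point mutant and deletions through the same cisplatin dose series.
4. Separate soluble and chromatin fractions after treatment and immunoblot for REV1, using a histone and a soluble protein to verify the separation. Do not substitute focus counts, since a protein can reach chromatin without forming foci.
5. If a deletion fails, check that it retains its core activities, including binding to partner polymerases, before interpreting the failure.

Read the designs together. Full rescue by the point mutant is enough to show that the mutated residues are dispensable in this assay. Failure of both the point mutant and an otherwise active deletion means that the motifs are probably needed. If only the deletion rescues, do not assume that it speaks for intact REV1. Record the requirement as construct-dependent and try different substitutions before calling ubiquitin binding essential or dispensable.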